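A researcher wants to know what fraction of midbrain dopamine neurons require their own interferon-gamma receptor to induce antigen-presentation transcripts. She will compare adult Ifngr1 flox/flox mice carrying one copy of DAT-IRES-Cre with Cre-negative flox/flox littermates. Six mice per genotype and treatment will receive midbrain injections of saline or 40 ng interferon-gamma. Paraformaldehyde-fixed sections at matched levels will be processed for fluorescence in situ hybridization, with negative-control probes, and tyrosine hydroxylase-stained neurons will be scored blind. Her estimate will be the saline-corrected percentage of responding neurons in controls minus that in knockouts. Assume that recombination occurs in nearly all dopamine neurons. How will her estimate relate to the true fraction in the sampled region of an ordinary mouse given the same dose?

I first wonder what the Cre allele does besides deleting the receptor, since only the knockouts carry it. One copy modestly lowers dopamine transporter expression, but neurons are identified here by tyrosine hydroxylase. To bias the percentages materially, the insertion or lifelong receptor loss would have to remove or hide a sizeable, unusually responsive subset, or independently block the response. Heterozygotes retain essentially normal dopamine neurons, and these cells aren't known to need this receptor to survive, so that seems unlikely. Injection injury and fixation are shared across genotypes, and saline subtraction handles baseline signal.

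Sectioning leaves responding glia pressed against neurons, and their transcripts could be scored as neuronal, which negative-control probes wouldn't reveal. If this made a tenth of truly negative neurons look positive in both genotypes, her estimate would fall by a tenth of its value. Scoring within well-defined cell bodies should keep that error small.

I expect her estimate to approximate the true fraction, perhaps slightly low because of glial overlap and the few unrecombined neurons. Floxed controls should respond like ordinary mice, while neurons that respond through indirect signals appear in both genotypes and subtract out, leaving those that need their own receptor.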